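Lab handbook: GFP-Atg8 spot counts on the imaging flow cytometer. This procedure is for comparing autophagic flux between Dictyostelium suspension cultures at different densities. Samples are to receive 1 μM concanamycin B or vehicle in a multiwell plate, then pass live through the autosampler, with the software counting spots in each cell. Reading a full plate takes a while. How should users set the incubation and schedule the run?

1. **Pilot wild type alongside an atg1 knockout carrying GFP-Atg8.** The knockout cannot form autophagosomes, so it reveals drug responses that are not canonical flux. Counting more wild-type cells cannot do that.
2. **Start at 1.5 hours, and include one and two hours.** In Dictyostelium, one hour neither clearly blocks flux nor clearly changes the knockout. Two hours clearly blocks flux but mildly changes the knockout's puncta count. The middle time is a usable compromise, though it may not spare the knockout entirely.
3. **Stagger dosing to match acquisition.** Live cells remain exposed while they queue.
4. **Subtract vehicle spots per cell from drug spots per cell for each strain, in independent repeats.** The knockout matters if its change, rather than its raw count, is appreciable against the wild-type effect of interest.
5. **Fix a time with measurable wild-type accumulation, short of one that affects the knockout.** Inhibition may be incomplete, so report relative flux.
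6. **For a shorter run, start with one hour of EDTA-free protease inhibitor cocktail at 2.5 times the recommended concentration.** It roughly doubles wild-type puncta with almost no knockout accumulation.

Hold the chosen time for every well.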